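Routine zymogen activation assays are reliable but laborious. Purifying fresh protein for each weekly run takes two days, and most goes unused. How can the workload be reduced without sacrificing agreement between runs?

Make one large batch and freeze it in single-use aliquots. Most zymogens tolerate this well, and agreement usually improves because you remove the variation between preps. Since most of each prep goes unused, your present scale may already cover months.

Purify it cold, into a buffer that discourages activation. That means about pH 3 for trypsinogen or chymotrypsinogen, but neutral to slightly alkaline for acid-activated zymogens such as procathepsins. Dispense 20 to 100 µL portions at 1 mg/mL or more into low-binding tubes, snap-freeze and store at −80 °C. Aliquot the activator and substrate too, as either can cause drift.

Before switching, compare fresh and thawed portions of one prep in triplicate for background activity, activation rate and final activity. If they agree within your normal scatter, go ahead. If freezing hurts, try 10% glycerol or 5 to 10% sucrose. Failing that, try 50% glycerol at −20 °C, keeping the final glycerol concentration equal across assays.

Each week, thaw one tube quickly, hold it on ice and discard the remainder. Chart those same three measurements for a standard control reaction, watching for rising background as an early sign of activation in storage. Reserve several tubes to run alongside the next batch, so that you can tell a batch difference from a real result.

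If background rises and yours is a trypsin-like zymogen that can activate itself, such as single-chain urokinase, try storing the next batch with 10 mM benzamidine. This also inhibits the assay, so gel filter each aliquot just before use. Protection over weeks is uncertain, so keep checking the background.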